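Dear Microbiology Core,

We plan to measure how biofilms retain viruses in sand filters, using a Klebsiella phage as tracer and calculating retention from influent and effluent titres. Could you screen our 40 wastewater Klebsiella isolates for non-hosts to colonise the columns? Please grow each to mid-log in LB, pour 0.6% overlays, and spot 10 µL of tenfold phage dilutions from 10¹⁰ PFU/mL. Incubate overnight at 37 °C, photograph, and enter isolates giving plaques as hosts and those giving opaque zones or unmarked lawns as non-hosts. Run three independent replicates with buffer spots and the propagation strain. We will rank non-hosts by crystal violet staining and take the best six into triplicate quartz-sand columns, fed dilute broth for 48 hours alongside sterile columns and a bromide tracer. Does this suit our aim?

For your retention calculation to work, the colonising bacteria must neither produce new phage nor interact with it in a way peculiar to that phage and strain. Can an isolate produce phage without showing plaques? A plaque needs several cycles of spread before the lawn matures, so it might. Whether that matters in practice cannot be worked out from principles, but the little experimental evidence available indicates that some Klebsiella isolates giving only opaque zones do amplify them in broth, although most do not. Such an isolate could add phage to your effluent and make you underestimate retention.

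I would mark those isolates as undetermined and put your best biofilm formers through one small test. Infect exponential broth cultures at 0.1 phage per cell, and titrate cell-free samples on the propagation strain at the start and after 24 hours at 37 °C. Do this twice in duplicate, alongside phage in medium alone. A reproducible rise beyond titration error identifies a host, while a marked fall relative to the control suggests binding or inactivation. An unchanged titre means that neither was detected under these conditions. Take your six from that last group.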